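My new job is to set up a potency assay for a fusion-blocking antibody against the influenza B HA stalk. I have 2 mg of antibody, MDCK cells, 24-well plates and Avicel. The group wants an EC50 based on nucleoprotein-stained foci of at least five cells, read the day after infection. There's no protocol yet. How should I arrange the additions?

The antibody is described by its action on one early event, yet the score depends on later events too. Knowing that an inhibitor can stop the first step of a process doesn't tell me where most of its measured effect arises. A schedule built around that step alone may miss the larger part.

"Fusion-blocking" tempts me to treat the virus beforehand and then rinse. But a five-cell focus also requires spread from the first infected cell, and rinsing would leave that untouched. If the antibody acts there, I'd report too high an EC50 and undersell it.

With influenza A, a stalk antibody can owe most of its potency to being in the overlay, probably because it reaches fresh HA on infected cells. For one such antibody, skipping preincubation costs essentially nothing, while leaving it out of the overlay costs about tenfold. For influenza B that is only a suspicion.

I'll aim for 30 to 60 foci per well and find the range with antibody present throughout, including at full concentration in the 0.5% Avicel. Then I'll compare that schedule in triplicate with overlay-only and washout versions, extending washout to 100 times the continuous EC50. A large washout shift would confirm the suspicion. The antibody stays in the overlay, and preincubation goes only if omitting it leaves the EC50 unchanged.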